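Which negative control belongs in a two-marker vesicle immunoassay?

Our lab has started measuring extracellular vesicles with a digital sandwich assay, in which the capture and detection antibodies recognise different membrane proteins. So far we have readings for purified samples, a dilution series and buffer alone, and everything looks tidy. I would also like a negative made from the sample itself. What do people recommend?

The usual choice is to lyse an aliquot with a detergent such as Tween-20, but this assay doesn't require an intact vesicle. Any fragment with both proteins can count. Tween-20 probably creates more of them, and at 15% you may see almost three times the starting signal. A quick sonication is also unreliable.

Long sonication has better support. Set aside two identical aliquots with no added detergent, and sonicate one for around 20 minutes without letting it warm up. Run equal inputs with a blank, then use average enzymes per bead to find:

Fraction left = (disrupted − blank)/(intact − blank)

You want nearly zero. The first time, compare 0, 5, 10, 20 and 30 minutes and pick the point where the curve first flattens near background. Where possible, measure each protein separately too, since ruined epitopes would mimic success.

Those checks matter because the evidence covers little beyond CD81/CD63 on purified plasma vesicles, and the fragment explanation is an inference. Harsher detergents like Triton X-100 may behave differently.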